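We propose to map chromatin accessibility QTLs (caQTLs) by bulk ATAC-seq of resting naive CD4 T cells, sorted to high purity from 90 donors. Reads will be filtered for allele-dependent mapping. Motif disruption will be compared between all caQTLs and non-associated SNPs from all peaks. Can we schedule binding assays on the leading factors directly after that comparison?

Review: Reference bias is the obvious objection, but the mapping filter addresses it. I also considered the use of one test across all peaks, since a total can conceal parts that behave differently. An antibody recognising both singly and doubly phosphorylated protein, for example, can give a steady band while a drug converts one form into the other.

In a mixed tissue, a factor confined to one cell type has its motif enrichment diluted by other cell types' peaks. One then needs a single-cell atlas, to compare caQTLs and controls within each type's regions. That problem requires a mixture, however, and these libraries will come from one purified cell type in one state. Subdividing by cell type would return essentially the same peak list.

I support the schedule. Run the pooled comparison, correct across motifs, group redundant ones, and proceed to the binding assays.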